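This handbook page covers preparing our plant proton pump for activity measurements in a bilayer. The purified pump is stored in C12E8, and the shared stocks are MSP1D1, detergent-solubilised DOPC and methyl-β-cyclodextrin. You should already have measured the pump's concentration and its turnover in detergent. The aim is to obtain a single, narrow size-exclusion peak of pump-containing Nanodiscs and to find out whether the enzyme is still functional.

A quick attempt on ice could wrongly suggest that the pump resists reconstitution. Cold cyclodextrin reactions make fewer, less regular discs despite DOPC being fluid, and extending a cool incubation is no shortcut around this.

1. Sum the C12E8 from all stocks, because it sets the cyclodextrin dose. A 1% solution is 18.6 mM.
2. Mix about eight MSP1D1 per pump without glycerol, approaching sixteen at 0.5–1% detergent to maintain yield. Titrate DOPC from zero, because copurified lipid may suffice.
3. **Preheat for 5 minutes at 30 °C**, so that assembly starts warm.
4. Mix in one molar equivalent of cyclodextrin to detergent in one go. More can extract lipid.
5. **Stay at 30 °C for 15 minutes**, or 10 for 100 µl trials. Warmth probably lets lipid exchange match detergent capture.
6. Now cool to 4 °C and pellet aggregates at 100,000 × g for 20 minutes. Run a cold column without detergent, collecting pump and scaffold ahead of empty discs.
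7. Resolubilise a sample with detergent and substrate, and compare turnover per pump with your starting measurement. The temperature was chosen using empty discs, so if activity drops, find the coolest setting that preserves it and still gives a sharp peak.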